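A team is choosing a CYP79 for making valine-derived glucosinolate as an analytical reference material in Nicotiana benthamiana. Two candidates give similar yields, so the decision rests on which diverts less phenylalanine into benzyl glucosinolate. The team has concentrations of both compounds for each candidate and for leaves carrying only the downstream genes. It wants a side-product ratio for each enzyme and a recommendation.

Carry each enzyme's benzyl contribution into the ratio as an interval, starting from the unsubtracted measurement. The reason follows from how the signal arises.

Let B be the mean without a CYP79. With a candidate, the mean is M = E + H, where E comes from the enzyme and H from the host in those same leaves. Subtraction gives M − B = E − (B − H), which equals E only if H = B. An active CYP79 can drive H below detection, so the estimate can fall short by all of B, however many replicates are taken.

Assuming the candidate does not raise host production, 0 ≤ H ≤ B. Before sampling error, it follows that

max(0, M − B) ≤ E ≤ M.

Dividing by the main product P, whose background is negligible, gives a ratio between max(0, M − B)/P and M/P. Suppose that M and B were both 1 nmol/g and P were 50. Subtraction would promise perfect selectivity, yet the enzyme's ratio could be anywhere from 0 to 2%. The harvested material would have the ratio M/P regardless.

To reach a recommendation, proceed as follows.

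1. Run the candidates with a no-CYP79 control and with CYP79D2, which uses valine and isoleucine. Keep downstream genes and strain doses equal, and tabulate every product as measured, with detection limits.

2. See whether CYP79D2 lowers benzyl glucosinolate. If so, H = B is untenable. Do not substitute its value for H, since suppression is known only from scant evidence with strong enzymes.

3. Calculate both intervals. If they overlap, they do not establish which enzyme is more selective.

4. Read M significantly above B as support for phenylalanine use, and equality as unresolved. A peak that persists when a comparably active control loses it suggests weak activity. Test this by measuring oxime formation in microsomes given phenylalanine alone.

5. Repeat with both aliphatic and aromatic core genes, testing any chain elongation genes separately. Recommend an enzyme and pathway together, because the ratio depends on both.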